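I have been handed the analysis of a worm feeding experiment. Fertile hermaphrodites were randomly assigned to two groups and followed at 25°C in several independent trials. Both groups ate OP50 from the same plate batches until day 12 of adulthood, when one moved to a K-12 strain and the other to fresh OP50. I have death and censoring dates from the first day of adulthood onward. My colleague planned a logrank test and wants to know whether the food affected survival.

These records build up as worms die or are lost, so they reflect a food only after worms start eating it. With lifelong diets at 25°C, differences mostly arise before about day 10 and then fade, and I would prespecify an early-weighted Wilcoxon test. Here the groups were treated identically until day 12. Emphasizing early deaths would only emphasize noise.

I will keep logrank, using `survdiff(Surv(day, dead) ~ group + strata(trial), data = switched, rho = 0)` in R, and report the Kaplan-Meier mean lifespan difference with its confidence interval.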